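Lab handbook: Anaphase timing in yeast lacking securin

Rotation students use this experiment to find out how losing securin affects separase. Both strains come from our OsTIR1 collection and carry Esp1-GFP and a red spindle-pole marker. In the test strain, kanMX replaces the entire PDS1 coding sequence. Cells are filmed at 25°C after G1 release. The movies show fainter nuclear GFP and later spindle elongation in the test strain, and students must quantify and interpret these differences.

Securin loss needs special interpretation when it is produced with a degron, because leftover protein may activate separase while failing to restrain it. This strain has no PDS1 coding sequence and therefore no leftover securin. OsTIR1 does not change that. Analyze it as an ordinary null against its matched control.

1. Confirm the strain identities by PCR and start from fresh streaks at 25°C. Securin deletion strains are temperature sensitive and can accumulate chromosome changes during passage.
2. Arrest both cultures in G1 with alpha factor, then wash and release them into the same medium. Matching their treatment keeps handling differences out of the comparison.
3. Image the poles every minute in z-stacks, and collect GFP less often with identical settings for both strains. This resolves elongation while limiting bleaching.
4. Plot the distance between poles for each cell, and measure the time from pole separation to sustained elongation. Starting at pole separation removes variation in recovery from arrest.
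5. Keep cells that have not elongated when filming ends, recording their times as lower bounds. Discarding them would hide the longest delays.
6. Subtract background and calculate the ratio of nuclear to cytoplasmic GFP at matched spindle lengths. Separase localization changes through the cycle, so unmatched stages would bias the result.
7. Repeat with at least three independent cultures per strain and compare culture-level summaries. Cells on one slide are not independent replicates.
8. Restore PDS1 under its own promoter and repeat the measurements. Rescue ties the phenotype to the deletion.
9. Report reproducibly reduced nuclear signal and delayed elongation as consistent with securin's role in separase import and activation. The images do not measure catalytic rate.

This comparison concerns loss of securin alone. If separase mutants are later crossed in, added sickness will not classify them, because both weak and hyperactive alleles can impair growth of the deletion.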